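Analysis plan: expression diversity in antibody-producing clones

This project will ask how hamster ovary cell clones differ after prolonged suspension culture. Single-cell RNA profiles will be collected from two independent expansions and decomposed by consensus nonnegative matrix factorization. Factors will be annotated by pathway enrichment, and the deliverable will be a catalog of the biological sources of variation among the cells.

**Rationale.** Enrichment alone will not decide inclusion. In ARID1A-depleted pancreatic cancer cells, a recurrent factor lacking a dominant pathway and strong coexpression carries real biology without establishing a shared state. In hamster cells this is an untested possibility, so comparable factors will be retained for assessment.

**Scoring.** Usages will sum to one per cell. For each factor's 20 leading genes and highest 5% of usage-positive cells, we will calculate median cell-cell and gene-gene Pearson correlations over 200 subsamples of at most 100 cells.

**Primary comparison.** We will independently permute 1,500 variable genes and the candidate's top 50 across cells, refit at the same rank and rescore, repeating 30 times. Similarity will receive a two-sided empirical P value with +1 correction. The result of interest is similarity below the null.

**Corroboration.** Because technical factors might pass, we will examine the second expansion separately, matching factors by statistical behavior as well as genes.

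**Reporting.** Coherent programs will receive pathway names. Other recurrent factors will remain cataloged as unassigned, with those passing both assessments described as reproducible, nonrandom variation.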